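How many substances can hide in one signal? When clumped synuclein protein is centrifuged through sucrose, the deepest layer looks like a collection of mature fibrils. Dense clusters called oligomers can reach it too, swelling the fibril estimate. Pelleting the fibrils first in plain buffer, where those oligomers stay suspended, lets each be counted.

In magnetic resonance spectra of the mouse lower spinal cord, a peak customarily labelled myo-inositol probably comes mainly from glycine, which resonates almost at the same position. Its rise can be mistaken for a reaction of the glial support cells. In each case, two contributors share one address, and the familiar one is overcounted.

**Exercise.**

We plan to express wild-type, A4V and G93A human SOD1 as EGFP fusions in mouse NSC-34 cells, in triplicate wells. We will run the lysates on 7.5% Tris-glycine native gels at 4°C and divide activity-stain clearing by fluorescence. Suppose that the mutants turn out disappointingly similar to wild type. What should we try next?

**Solution.** Before adding replicates, ask whether the measured zone holds only one enzyme, since repetition cannot remove a second contributor. The clearing corresponds to the layer or peak, and mouse SOD1 to the oligomers or glycine. Host activity enlarges the numerator and adds no fluorescence, so it should conceal defects most in faint or feeble variants. The size of this bias is unmeasured, but spillover equal to a fusion's own activity would double its score.

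On this gel, SOD1-EGFP and mouse SOD1 migrate too closely for accurate densitometry. Unlike a metabolite's resonance, though, our band can be moved by changing the tag. Repeat with SOD1-tdTomato, retaining EGFP for pictures and denaturing immunoblots. Add untransfected and inactive G85R-fusion lanes, which should be free of clearing at the fusion positions. Then recalculate the ratios with the host band excluded, and normalize to wild type on the same gel.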